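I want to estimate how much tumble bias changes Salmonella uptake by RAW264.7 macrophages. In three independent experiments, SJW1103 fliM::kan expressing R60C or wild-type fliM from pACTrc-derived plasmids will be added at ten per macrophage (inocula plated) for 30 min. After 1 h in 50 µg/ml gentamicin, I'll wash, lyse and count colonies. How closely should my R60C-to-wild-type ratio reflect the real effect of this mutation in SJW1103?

The comparison is between two strains with the same chromosomal disruption and the same vector, differing at one FliM residue. Plasmid burden and marker effects should therefore largely cancel, and plating the inocula corrects for unequal doses. What matters is whether anything affects the two alleles differently.

One candidate is the complementation itself. FliM made from a plasmid may not be at its native level, and the insertion could reduce expression of fliN and the export genes downstream. A modest reduction in flagellation would affect both strains and change the ratio much less than the absolute counts. To erase or reverse the effect, complementation would have to be poor enough that the wild-type construct barely swam or had badly altered switching. Plasmid-borne fliM ordinarily restores swimming, and nothing given suggests such a failure. Comparing the complemented strain's motility with SJW1103 at the chosen induction level would confirm this.

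A second candidate is that colony counts include survival as well as uptake. However, 90 minutes allows little intracellular replication, and a motor switch substitution is unlikely to alter early killing appreciably. The usual kanamycin cassettes also give no meaningful protection against 50 µg/ml gentamicin, and both strains carry the same one. Leaving out centrifugation is appropriate, because reaching the macrophages and staying near them are part of how tumble bias affects uptake.

The inoculum-normalized R60C-to-wild-type ratio should therefore be a good estimate of the mutation's effect in SJW1103 under these conditions, correct in direction and approximately correct in size. Ordinary assay scatter, roughly tens of percent, is likely to limit it more than systematic bias does, so a twofold effect should be apparent while a 10–20% effect may not be.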